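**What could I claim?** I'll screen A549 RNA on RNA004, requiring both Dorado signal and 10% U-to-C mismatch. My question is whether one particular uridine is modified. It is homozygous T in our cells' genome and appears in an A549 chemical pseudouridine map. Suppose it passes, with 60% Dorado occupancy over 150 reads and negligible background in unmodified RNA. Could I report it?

**Best answer:** A genomic variant would be the usual objection, but your genotype excludes it.

Your filter does depend on a misreading, and better instruments can stop misreading. RNA004 can give real pseudouridines so little mismatch that such filters reject them. Labs' experience is mixed, so check that with modified oligos if you ever interpret the rejected sites.

However, this misleads only when you draw conclusions from what fails. Your claim concerns one site that passes, and losing others cannot weaken its evidence. Go ahead and report it as a high-confidence pseudouridine, citing its Dorado occupancy above background and the independent chemical map from the same cell type.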